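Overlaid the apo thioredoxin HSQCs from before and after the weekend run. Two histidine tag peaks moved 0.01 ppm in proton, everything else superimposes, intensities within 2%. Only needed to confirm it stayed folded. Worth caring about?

No, your thioredoxin stayed folded. With the rest of the spectrum superimposing and intensities within 2%, there is no sign of unfolding or of meaningful loss to aggregation or proteolysis.

Histidines titrate close to the pH of most NMR buffers, so a drift of a few hundredths of a pH unit can move exposed tag peaks by 0.01 ppm. Note it as unchanged after the run, and go ahead and use the weekend's data.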